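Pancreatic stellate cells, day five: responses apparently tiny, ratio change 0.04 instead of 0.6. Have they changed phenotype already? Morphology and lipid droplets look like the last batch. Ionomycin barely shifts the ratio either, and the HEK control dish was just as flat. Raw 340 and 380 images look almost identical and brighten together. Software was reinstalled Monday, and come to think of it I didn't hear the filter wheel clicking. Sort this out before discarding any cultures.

Your best bet is that the filter wheel isn't moving, so both channels are being recorded at one excitation wavelength. Keep the cultures. With Fura-2, rising calcium should brighten the 340 image and dim the 380 image, and a stellate phenotype change wouldn't flatten the ionomycin response or the HEK control. Since both images brighten together, the wheel is probably parked at 340.

With no dish on the stage, switch between 340 and 380 from the software and listen. If nothing moves, the reinstall probably lost the driver or COM port assignment, or loaded a demo device. Restore the old hardware configuration if there is a backup, or add the wheel again. If it won't move from its own keypad either, check power and cables, then restart the controller before opening the software.

If it moves on command but stays silent during acquisition, the channel definitions are the likely fault. Assign each its correct filter position, and allow enough delay for the wheel to settle, with 50 to 100 ms a reasonable start. Recheck exposures and background subtraction too, since those may have reset.

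Confirm the repair on a freshly loaded HEK dish with 2 to 5 µM ionomycin in calcium-containing buffer. You should see the channels move in opposite directions and a large ratio rise. Then repeat your usual agonist on one stellate coverslip. Phenotype only becomes worth investigating if that response stays small while the controls work.

If the wheel needs service and you need day five data, position the 380 filter by hand with the controller off and record the fractional fall in fluorescence. That gives you response timing and the percentage of responders, though amplitudes won't compare with earlier ratios. Fluo-4 on another microscope would also work.

Flag everything recorded since Monday, because true ratios can't be recovered from one wavelength, and save a copy of the working configuration somewhere off that computer.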